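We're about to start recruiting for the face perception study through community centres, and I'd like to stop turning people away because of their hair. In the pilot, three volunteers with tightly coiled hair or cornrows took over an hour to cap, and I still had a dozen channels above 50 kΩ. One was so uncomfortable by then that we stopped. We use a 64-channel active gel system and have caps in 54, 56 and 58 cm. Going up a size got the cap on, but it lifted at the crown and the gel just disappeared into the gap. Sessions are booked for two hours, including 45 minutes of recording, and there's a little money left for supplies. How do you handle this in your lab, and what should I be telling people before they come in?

I'd focus on flattening the hair and clearing a path to the scalp. Use the cap that matches head size wherever possible, since a larger one leaves the gap you found. For loose coils, make a centre parting, then flat braids or twists running between the electrode rows, with the bulk gathered below the cap at the nape. A paid local braider can do this beforehand using a spare cap as a guide. Existing cornrows can often stay if you nudge the holders onto the partings and record the offsets.

Hold the crown down with tubular elastic netting. At each site, move the hair aside with a blunt needle, touch the scalp and fill upwards with a high-viscosity gel. Wait five minutes before reworking anything, as impedances often fall and repeated scraping hurts. If a channel stays high, check the holder: if it rocks, it needs pressure, and if it's seated, it needs better parting. Spend your money on netting, gel, tail combs, clips and conditioner, then braiding.

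Do ground and reference first, followed by P7/P8, PO7/PO8, O1/O2 and their neighbours. Active electrodes often record well at 50 kΩ, so judge by the live signal. Stop at 40 minutes and interpolate scattered bad channels. If the cap won't seat, fall back on individual electrodes at those key sites, with a reference you can use for everyone.

Send everyone a photo of the setup and something like: "All hair types are welcome. We use a snug cap and washable gel, so you may like to book just before wash day or between styles. Please come with clean, fully dry hair, without oils or leave-in products on your scalp. Tell us about braids, locs, weaves, wigs or head coverings so we can plan together. We offer privacy, will ask before touching your hair, and can stop at any time."

Practise on two paid volunteers first, and allow an extra half hour for those sessions.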